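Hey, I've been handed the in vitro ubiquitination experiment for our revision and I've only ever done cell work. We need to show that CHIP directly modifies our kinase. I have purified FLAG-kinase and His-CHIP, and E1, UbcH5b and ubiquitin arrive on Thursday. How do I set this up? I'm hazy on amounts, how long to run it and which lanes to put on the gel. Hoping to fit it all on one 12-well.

I'd run 30 µl reactions at 37 °C and blot for the kinase, looking for a ladder above its normal band.

1. Use 50 mM Tris pH 7.5, 50 mM NaCl, 5 mM MgCl2 and 0.5 mM DTT.
2. Add, as final concentrations, 100 nM E1, 1 µM UbcH5b, 1 µM CHIP, 0.5 µM kinase and 50 µM ubiquitin. Assemble on ice, with a 90 µl mix for the time course.
3. Start with 2 mM ATP and incubate for 60 minutes. Stop with reducing sample buffer and heat at 95 °C for 5 minutes.
4. Load 10 µl per lane on a 4 to 12% gel: marker; complete reaction at 0, 15, 30 and 60 minutes; then 60-minute reactions lacking E1, E2, CHIP, ubiquitin, ATP or kinase. Use lane 12 for inactive CHIP H260Q if available.
5. Probe with anti-FLAG or anti-kinase. Anti-ubiquitin alone won't prove your point, because CHIP modifies itself.

The no-CHIP lane is your key control, and no-ubiquitin rules out an autophosphorylation shift. Check that the purchased ubiquitin isn't FLAG-tagged.

If there's no ladder, reprobe for CHIP. Unmodified CHIP suggests a reagent problem, so try fresh ATP and E1. If CHIP ladders, add 1 to 2 µM Hsp70 plus 0.5 µM Hsp40, or prewarm the kinase with CHIP at 43 °C for 10 minutes, since CHIP favors chaperone-bound or partly unfolded substrates. Report either addition, as it qualifies "direct."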